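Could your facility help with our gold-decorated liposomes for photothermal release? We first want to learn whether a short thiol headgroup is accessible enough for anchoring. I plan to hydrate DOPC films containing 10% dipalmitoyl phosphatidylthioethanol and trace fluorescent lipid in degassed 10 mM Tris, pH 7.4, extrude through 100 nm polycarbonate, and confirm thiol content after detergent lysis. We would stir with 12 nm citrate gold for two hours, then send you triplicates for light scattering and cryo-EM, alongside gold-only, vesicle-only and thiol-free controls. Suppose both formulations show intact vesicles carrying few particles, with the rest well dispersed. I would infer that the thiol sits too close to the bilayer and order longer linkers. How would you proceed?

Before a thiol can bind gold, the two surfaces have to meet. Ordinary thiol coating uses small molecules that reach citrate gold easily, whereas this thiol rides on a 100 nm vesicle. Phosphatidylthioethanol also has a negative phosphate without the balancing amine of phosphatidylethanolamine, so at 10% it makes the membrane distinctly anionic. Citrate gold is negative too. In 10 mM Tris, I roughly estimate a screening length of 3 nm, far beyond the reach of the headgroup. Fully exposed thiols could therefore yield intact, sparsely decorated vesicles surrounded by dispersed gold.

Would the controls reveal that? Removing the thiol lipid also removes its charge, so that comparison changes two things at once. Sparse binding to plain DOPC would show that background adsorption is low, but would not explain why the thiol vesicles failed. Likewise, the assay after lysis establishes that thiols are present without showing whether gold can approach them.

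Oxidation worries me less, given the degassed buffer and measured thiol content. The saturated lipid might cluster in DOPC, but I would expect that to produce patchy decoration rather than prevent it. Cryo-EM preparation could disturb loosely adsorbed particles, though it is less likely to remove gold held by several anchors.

Charge is therefore the explanation to remove first. What would reliably bring the surfaces together? Added salt screens the repulsion between gold and membrane, but it also screens that between gold particles, so the colloid may aggregate before it attaches. There may be no useful concentration in between. Making the vesicles positive avoids that conflict, because the buffer stays dilute and the gold is attracted to a membrane carrying exactly the same short thiol. Attraction alone can also decorate a vesicle, however, so particle counts would not by themselves prove that sulfur bonds had formed.

I would hold off ordering linkers and remake the vesicles with DOPC, cationic DOTAP and thiol lipid at roughly 65:25:10 by mass. Confirm that their zeta potential is positive in 10 mM Tris, then repeat the two-hour incubation for light scattering and cryo-EM. Include a thiol-free DOTAP control of similar charge, and compare how well the two retain gold after washing. Stronger retention with the thiol would support anchoring through the short headgroup. Linker length becomes worth pursuing only if the thiol adds nothing once the gold can reach it.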